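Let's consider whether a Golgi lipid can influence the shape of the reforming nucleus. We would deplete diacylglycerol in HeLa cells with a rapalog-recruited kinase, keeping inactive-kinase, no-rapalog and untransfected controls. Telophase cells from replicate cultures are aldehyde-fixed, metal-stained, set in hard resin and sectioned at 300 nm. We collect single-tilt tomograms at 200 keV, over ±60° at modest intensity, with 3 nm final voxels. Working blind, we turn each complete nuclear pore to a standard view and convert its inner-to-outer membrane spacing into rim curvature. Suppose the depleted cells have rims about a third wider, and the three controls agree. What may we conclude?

Your measurement depends on distances surviving the imaging, so I would first consider beam shrinkage. Resin sections thin much more than they narrow, perhaps by roughly 10 to 30%, and rotating a pore afterwards does not undo that. Membrane spacing would be compressed most where the pore axis lies along the beam.

To create a one-third difference, however, you would need about 25% compression in the controls and almost none in depleted cells. Nearly all control pores would have to be face-on and nearly all depleted pores side-on, consistently across cultures and all three controls. Sections through curved telophase nuclei give no reason for such segregation. The missing wedge also favours measuring side-on membranes, whose spacing lies in the relatively stable section plane. Shrinkage should therefore add scatter and some shared bias, and you can check this by plotting spacing against original orientation.

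The biological attribution needs a little more care. The kinase makes phosphatidic acid as it consumes diacylglycerol, and the change could act indirectly, for example by slowing envelope maturation. That limits the mechanism you can claim without undermining the difference.

You may conclude that kinase-driven diacylglycerol depletion produces wider, less tightly curved pore rims in the reforming envelope. If radius is half the membrane spacing, a third wider means about 25% lower curvature. This supports a role for diacylglycerol metabolism in shaping the envelope, though it does not show that the lipid bends the rim directly or that the Golgi pool specifically is responsible.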